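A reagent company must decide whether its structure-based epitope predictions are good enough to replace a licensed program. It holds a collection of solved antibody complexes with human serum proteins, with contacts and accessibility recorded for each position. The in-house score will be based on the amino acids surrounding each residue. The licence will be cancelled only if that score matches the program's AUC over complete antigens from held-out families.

A hasty comparison could undersell the in-house score, and renew the licence needlessly, by training on exposed residues alone. Folding makes the negatives a mixture: p_background = f × p_core + (1 − f) × p_other_surface, where f is their buried fraction. Epitopes differ strongly from core but weakly from other surface. Filtering sets f to zero and removes the larger contrast, which added exposure only partly replaces. Therefore estimate L(a) = log[p_epitope(a)/p_background(a)] with all non-epitope residues as background, sum it over each residue's spatial neighbourhood, and base the decision on that score.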